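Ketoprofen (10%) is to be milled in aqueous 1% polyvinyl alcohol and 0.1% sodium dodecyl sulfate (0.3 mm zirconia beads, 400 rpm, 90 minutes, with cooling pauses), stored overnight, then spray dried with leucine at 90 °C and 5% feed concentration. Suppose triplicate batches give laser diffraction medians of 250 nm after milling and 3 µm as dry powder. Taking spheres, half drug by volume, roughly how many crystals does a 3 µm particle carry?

I need the crystals measured after milling to survive into the powder at about the same size. Some drug dissolves, but ketoprofen's solubility in this unbuffered mixture is roughly a few tenths of a milligram per millilitre, against tens of milligrams suspended, so that loss is small. Material left on the beads reduces yield without changing the stated composition.

Could the overnight hold coarsen the feed? Halving the count would take about 26% growth in diameter, to 315 nm. Some ripening is possible, but low solubility and stabilisation by polyvinyl alcohol and dodecyl sulfate make a several-fold change unlikely overnight. Loose aggregation would leave the number of crystals unchanged. Sizing the feed just before drying would check this.

Next comes heat, since ketoprofen melts near 94 °C. Taking 90 °C as the inlet temperature, evaporation keeps the droplets much cooler, and the dry particles approach an outlet temperature of roughly 45–60 °C, so I don't expect substantial melting.

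The diameter ratio is 3,000/250, or 12, giving a volume ratio of 1,728. Half of that is 864, so I get roughly 900 crystals per particle, best read as about a thousand because both sizes are medians of distributions.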